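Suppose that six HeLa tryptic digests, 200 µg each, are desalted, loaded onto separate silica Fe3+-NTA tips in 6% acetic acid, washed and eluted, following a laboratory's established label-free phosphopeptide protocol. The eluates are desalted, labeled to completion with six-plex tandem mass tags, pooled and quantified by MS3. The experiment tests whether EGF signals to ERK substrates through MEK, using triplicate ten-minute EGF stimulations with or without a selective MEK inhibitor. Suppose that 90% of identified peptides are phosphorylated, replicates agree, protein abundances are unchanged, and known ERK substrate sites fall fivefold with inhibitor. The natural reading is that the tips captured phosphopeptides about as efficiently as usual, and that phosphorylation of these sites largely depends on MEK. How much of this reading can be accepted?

The reading makes two claims, and capture is the less directly measured. A 90% phosphopeptide fraction describes selectivity, and a tip could be highly selective while losing much of its input. What matters is whether anything here would make recovery depart from that of the established protocol.

The obvious candidate is the tandem mass tag, which changes peptide mass, hydrophobicity and basicity and could alter binding under conditions optimized for unlabeled material. However, labeling comes after elution. The tips see desalted, unlabeled digests in their usual loading solution, so the later chemistry cannot affect capture. Desalting also removes competing salts and free phosphate, and 200 µg of digest contains only a few micrograms of phosphopeptides, an ordinary load for this format.

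Enriching before pooling does leave each channel exposed to its own tip's variability. Agreement among triplicates limits that concern, since random losses would not produce a consistent fivefold difference between treatments. Complete labeling excludes unequal tagging, and unchanged protein abundances exclude loss of the substrates themselves. Any interference remaining after MS3 would tend to compress the ratios and understate the effect.

On the biology, a fivefold fall means that about 80% of the phosphorylation at these sites in stimulated cells is lost with the inhibitor. Its selectivity and the sites' known identity as ERK substrates make MEK dependence the straightforward explanation. Without unstimulated cells, the design cannot separate basal from EGF-induced phosphorylation, but the stated reading concerns the sites' dependence on MEK and does not need that distinction.

Both parts can therefore be accepted without further controls. Usual capture efficiency is a well-founded expectation from the unchanged enrichment, although recovery was not measured, and the data directly support the conclusion that phosphorylation of these sites in EGF-stimulated cells largely depends on MEK.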